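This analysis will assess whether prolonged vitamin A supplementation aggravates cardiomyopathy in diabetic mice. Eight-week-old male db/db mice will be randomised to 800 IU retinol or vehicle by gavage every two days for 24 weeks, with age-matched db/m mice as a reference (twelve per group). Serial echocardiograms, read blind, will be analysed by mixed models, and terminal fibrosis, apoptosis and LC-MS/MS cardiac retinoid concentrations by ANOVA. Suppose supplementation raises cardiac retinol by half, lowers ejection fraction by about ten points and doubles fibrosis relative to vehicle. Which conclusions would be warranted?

We would conclude that prolonged vitamin A supplementation at this dose aggravates cardiomyopathy in male db/db mice and raises cardiac retinol, provided the confidence intervals exclude no effect. Randomisation against vehicle makes the comparison causal, both groups undergo the same gavage, and blinded echocardiography and histology agree in showing functional and structural harm. The db/m mice indicate how much disease was present without supplementation.

Might oral retinol instead act by worsening the diabetes? It reaches the liver, fat and pancreas too, so that route is possible. However, any such change would itself be a consequence of the assigned treatment. It would help explain how supplementation harms the heart, leaving the finding that it does so intact. The distinction would matter for a claim that retinol within the heart causes the injury, which would require a heart-specific intervention and is beyond this study's question.

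We will therefore report the ten-point loss of ejection fraction and doubled fibrosis as effects of supplementation, with the 50% rise in cardiac retinol as evidence of tissue exposure.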